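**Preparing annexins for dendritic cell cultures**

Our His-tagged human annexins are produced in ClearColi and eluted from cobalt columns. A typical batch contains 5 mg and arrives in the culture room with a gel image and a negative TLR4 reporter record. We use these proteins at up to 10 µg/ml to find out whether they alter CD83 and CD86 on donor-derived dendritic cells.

Treat every batch with polymyxin B resin, whatever its TLR4 record says. Other bacterial stimulants, probably lipoproteins acting through TLR2, can survive even overnight column washing and be mistaken for annexin activity. The resin can remove much of that activity.

1. Dialyze into 150 mM NaCl with phosphate at pH 7.4 and adjust to 1 mg/ml. Keep an untreated aliquot so that you can see what the cleanup changes.
2. Run a small portion through first. The procedure rests on limited evidence, and your annexin may precipitate or stick to the beads.
3. Take 200 µl of resin per milligram and wash it twice with endotoxin-free PBS to clear the storage solution.
4. Mix resin and protein continuously for 8 hours at room temperature, keeping the beads suspended for good contact.
5. Remove the beads, sterile-filter, measure the concentration and freeze aliquots. Dose from the new value, because lost protein could otherwise look like improved purity.
6. Test on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. **Do not substitute the parental reporter.** It can respond well to synthetic lipopeptide but only faintly to these contaminants, probably because it has less CD14.
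7. Titrate treated and untreated annexin at identical concentrations above and below 10 µg/ml, using 50,000 cells in 100 µl. Include buffer to set the baseline, plus ultrapure LPS and synthetic lipopeptide to verify both pathways. Read fluorescence at 24 hours in viable cells, since dying cells distort the signal.
8. Release the batch when its working dose is indistinguishable from buffer. Otherwise, repeat with fresh resin or move to mammalian expression, which avoids the bacterial source.
9. Verify any maturation with mammalian-made annexin or against an empty-vector preparation handled identically. A quiet reporter does not guarantee that dendritic cells will ignore what remains.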